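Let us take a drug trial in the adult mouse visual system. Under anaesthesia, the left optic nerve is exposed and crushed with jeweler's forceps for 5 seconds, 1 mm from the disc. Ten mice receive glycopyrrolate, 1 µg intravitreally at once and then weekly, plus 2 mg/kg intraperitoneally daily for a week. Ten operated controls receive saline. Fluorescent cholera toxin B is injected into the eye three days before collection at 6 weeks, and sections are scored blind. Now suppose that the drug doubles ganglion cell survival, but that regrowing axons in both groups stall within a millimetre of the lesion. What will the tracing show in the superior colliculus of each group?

I picture myself as a ganglion cell in that left eye. The forceps sever my axon, and over the following days its far portion fragments, taking my collicular terminals with it. The drug may keep me alive, but my new sprout stalls within a millimetre of the crush, many millimetres short of the colliculus. Nearly six weeks later I take up cholera toxin B and ship it down my axon. Three days is ample, but it travels only as far as I reach.

Could a neighbour have escaped the forceps? Spared axons would carry label to the brain, but a firm five-second crush normally interrupts essentially all of them in a mouse, so I would expect sparing only in an occasional technical failure. Could my old terminals pick up tracer? They were disconnected weeks before it arrived, and leakage into the circulation is too dilute to outline a projection.

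I therefore expect essentially no label in either superior colliculus in either group, including the right side, which normally receives most of this eye's input. Tracer will fill the proximal nerve and short sprouts, possibly more of them after treatment. The doubled survival will show in retinal cell counts, while any collicular label should raise suspicion of an incomplete crush.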